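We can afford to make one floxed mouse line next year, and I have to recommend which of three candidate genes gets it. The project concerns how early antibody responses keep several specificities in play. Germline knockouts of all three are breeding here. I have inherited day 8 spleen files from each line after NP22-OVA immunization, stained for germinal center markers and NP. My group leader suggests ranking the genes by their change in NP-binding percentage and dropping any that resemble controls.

That ranking could discard the very gene we want. Losing a gene that protects weaker specificities should enlarge the leader's share, but NP22-OVA has already pushed the OVA response close to nothing. A flat result in these files cannot eliminate a candidate. Before spending the money, I need a comparison in which dominance has room to grow.

First I make lighter antigens. NP-OSu at 100 mM in DMSO goes into OVA at 10 mg/mL in pH 8 carbonate buffer, at molar ratios near 1:1, 5:1 and 10:1. The reactions sit overnight at room temperature before I clear them and dialyze into PBS. Loading is approximately (A430/4230)/(A280/30590).

Next I try each batch in wild-type mice, injecting 100 µg intraperitoneally, 1:1 with alum, and reading spleens on day 8. I expect OVA to lead near three haptens and NP near nine, but the animals decide which pair I keep. Both must leave a clear minority population.

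Then all three lines and their controls receive each chosen conjugate. I split the splenocytes between NP-PE and OVA tetramer tubes and gate live B220+ Fas+ GL7+ cells. I assemble the tetramer that day from OVA bearing about one biotin and streptavidin-PE, 4.1:1 by moles, over two hours on ice.

Each animal's score is the frequency of the usual leader divided by that of the usual minority. Beside it go both frequencies, their total and germinal center size, since composition can change without size changing.

I will favor a gene whose loss raises the score with both antigens, meaning that it helps opposite specificities. One that always helps NP may simply affect the repertoire. Before recommending anything, I will compare naive precursors, measure IgG1 to both targets and confirm by ELISA that OVA epitopes remain accessible.

My memo must say that this readout has been established for just one gene at day 8, may reflect competition before germinal center entry, and does not predict later selection. The floxed line may also recover only part of the germline effect.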